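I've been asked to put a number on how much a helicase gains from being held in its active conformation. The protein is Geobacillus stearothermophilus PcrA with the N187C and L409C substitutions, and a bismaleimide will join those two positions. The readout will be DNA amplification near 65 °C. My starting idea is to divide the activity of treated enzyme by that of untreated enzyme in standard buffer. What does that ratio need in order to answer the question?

It needs an unlocked denominator, and leaving out the crosslinker doesn't guarantee me one. These positions sit about 4 Å apart in the closed state, and the cysteines form a disulfide on their own, holding the enzyme active. It still drives amplification in routine 10 mM dithiothreitol (DTT). Inhibition takes upwards of roughly 50 mM.

How badly could that mislead me? If a fraction f is already locked, and I assume that activities add linearly and both locks work equally well, my ratio can't exceed 1/f. With half the control locked, I'd see twofold at best, however large the true gain.

So I'll split one preparation. I'll reduce one portion, remove the reductant and add bismaleimide straight away. Then I'll assay both portions at the same limiting concentration in 0, 10, 50 and 100 mM fresh DTT. This is the step I can't skip. High DTT opens the disulfide while largely sparing crosslinked enzyme, so I want the dose that knocks the untreated portion down furthest with the crosslinked one still working. If no dose separates them, I'll try a single-cysteine variant as the baseline. Wild type would be a poorer match, since other substitutions and batch variation could contribute.

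For pretreatment, my first attempt will be 100 mM DTT at pH 8 for 30–60 minutes at room temperature. The bond can reform, so the chosen dose must stay in both samples during the assay.

Before I write "fully reduced" anywhere, I'll acid-quench a sample, alkylate it under denaturing conditions, and examine it by mass spectrometry or on a nonreducing gel with oxidized and reduced standards. For long or blunt DNA, I'll also give both reactions single-stranded DNA binding protein.

That settles the order of work. The titration comes first, and I'll calculate the ratio at the dose it selects.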